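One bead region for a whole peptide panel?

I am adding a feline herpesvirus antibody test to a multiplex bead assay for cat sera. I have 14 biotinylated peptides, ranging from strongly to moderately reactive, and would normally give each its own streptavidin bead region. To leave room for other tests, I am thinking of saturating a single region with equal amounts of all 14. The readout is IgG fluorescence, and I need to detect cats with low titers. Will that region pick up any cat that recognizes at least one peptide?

Signals from peptides that share a saturated ELISA well typically do not add up. A serum usually reads lower on the mixture than on its best peptide alone, and some positive sera fall below the cutoff. Your bead is also a shared surface, with each peptide supplied at one fourteenth of the total, so it may well behave similarly. Experience differs from lab to lab: pairs coated directly on plates often do as well as single peptides, yet even three peptides on streptavidin can cost about a quarter of the positives. You will need to measure what happens on your beads.

1. Load each peptide on its own region and rank them with known positive sera. I would expect these unmixed beads to escape the penalty, so use them as your reference.
2. Make an equimolar mixture of the most strongly reactive peptides and load it on another region. This choice matters most, as strong peptides make a far more sensitive mixture in wells than moderate ones do. Titrate the total to find saturation for your beads.
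3. Choose about 15 positive cat sera, deliberately including low titers and cats that recognize only one peptide. Add a set of known negatives.
4. Run them all on the mixed and unmixed beads, with the same serum dilution, conjugate and instrument settings.
5. Use the negatives to set cutoffs that give the mixed bead and the whole separate panel the same specificity. Do not borrow a single-peptide cutoff, since the mixture's can be higher.
6. Count the cats that are positive on the separate panel and negative on the mixed bead.
7. Keep an extra, moderate peptide only if repeating the comparison shows more cats gained than lost. If too many are missed, try a smaller or stronger set.
8. Confirm a successful mixture with sera that played no part in choosing it, and repeat the comparison for any other antibody class you add.

Keep your 14 regions for now, and release them once a mixed bead has shown that it finds the low-titer cats.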